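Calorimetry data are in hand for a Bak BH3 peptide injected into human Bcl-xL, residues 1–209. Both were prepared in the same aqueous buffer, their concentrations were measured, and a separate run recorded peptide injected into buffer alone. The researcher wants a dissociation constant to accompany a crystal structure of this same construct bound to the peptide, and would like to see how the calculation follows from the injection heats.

Start with what generates the signal. In a membrane experiment, the response depends on how much protein reaches the bilayer and how it meets its target there. An anchor might influence either, so deleting it can remove activity while preserving the fold. A relative's tolerance of the deletion does not settle the matter. Such experiments need full-length protein with a confirmed tail and demonstrated membrane activity.

Here, heat comes from two dissolved partners, and the constant is wanted for the very construct that was crystallized. No anchor-dependent step enters the measurement or the claim, so the standard derivation applies.

1. Let P and L be the total protein and peptide concentrations in the cell, and let C be the concentration of complex. With n sites per protein, the total site concentration is S = nP.

2. Free sites equal S − C and free peptide equals L − C. Mass action therefore gives Kd = (S − C)(L − C)/C.

3. Rearranging gives C² − (S + L + Kd)C + SL = 0.

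4. Complex cannot exceed either total, so take the smaller root: C = [S + L + Kd − √((S + L + Kd)² − 4SL)]/2.

5. For cell volume V and molar binding enthalpy ΔH, the cumulative heat is Q = VΔHC. Each injection produces the change in Q, corrected for the liquid it displaces.

6. Integrate the measured peaks, subtract the dilution heats from the buffer run, and fit n, Kd and ΔH by least squares.

7. Check that n is near one, that the residuals show no trend, and that several points define the transition. If it is too steep, repeat at lower concentrations or use a displacement titration.

Report the fitted value and its uncertainty as the solution affinity of residues 1–209 for this peptide. The existing protein is the right material for that question.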